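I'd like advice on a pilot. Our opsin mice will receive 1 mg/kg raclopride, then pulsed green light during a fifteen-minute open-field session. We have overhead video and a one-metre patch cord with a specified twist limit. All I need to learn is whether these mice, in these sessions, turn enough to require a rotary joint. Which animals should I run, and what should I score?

You're combining a stimulus with a change of physiological state, and a cue that does little alone can work in company. Hamsters can sit through weeks of cold without hibernating, for example, but start soon after food also runs short.

Likewise, light that leaves opsin-free mice unmoved can increase their activity under raclopride. Anyone claiming that an optogenetic response survives the drug must therefore show that it exceeds that of drugged controls.

That error depends on attributing the movement to the opsin, and your decision involves no attribution. The light itself may well contribute some turns, but they twist the cord just as much.

Run only the opsin mice, with the intended dose and light schedule. Score cumulative net turns from the video, and fit the joint if the peak approaches the cord's limit.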